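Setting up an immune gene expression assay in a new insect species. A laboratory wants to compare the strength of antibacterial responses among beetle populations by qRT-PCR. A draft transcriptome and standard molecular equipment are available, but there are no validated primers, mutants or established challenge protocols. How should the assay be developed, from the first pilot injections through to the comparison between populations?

Develop the assay in one population, then compare all of them at a fixed, non-saturating dose and several time points.

- Search the transcriptome for defensins, attacins, coleoptericins and cecropins, plus four or five candidate reference genes. RNA-seq of challenged beetles is worthwhile if few appear, since unchallenged libraries can miss them.
- Pilot injections through a soft membrane, using about 0.5 to 1 µl for a mealworm-sized adult. Aim for over 90% survival with saline alone.
- Inject heat-killed E. coli and Micrococcus luteus separately at three tenfold doses, starting around 10,000 cells. Sample at 6, 12, 24 and 48 h alongside saline and untouched controls.
- Validate primers for a single product and 90 to 110% efficiency. Sequence their binding sites in every population, because mismatches can mimic weak expression.
- Keep three or four clearly induced targets and two references that are stable across treatments and populations.

Rear the populations together, ideally for two generations, to reduce environmental and parental effects. Start with eight to twelve individuals per population, treatment and time, matched for age and sex, with doses scaled to mass and populations mixed across days and plates.

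Analyse delta Ct values for a population by treatment interaction, reporting baseline and induced levels separately. Any claim about resistance also needs a live challenge with bacterial counts.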